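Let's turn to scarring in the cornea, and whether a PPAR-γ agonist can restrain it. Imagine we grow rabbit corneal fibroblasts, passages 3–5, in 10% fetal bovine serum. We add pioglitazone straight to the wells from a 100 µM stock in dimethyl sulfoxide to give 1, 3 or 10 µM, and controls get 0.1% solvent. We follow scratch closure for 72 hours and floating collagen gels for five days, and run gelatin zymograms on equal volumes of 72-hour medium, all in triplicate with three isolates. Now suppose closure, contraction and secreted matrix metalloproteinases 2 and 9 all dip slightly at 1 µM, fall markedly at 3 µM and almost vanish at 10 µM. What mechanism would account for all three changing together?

Let's put the amounts on the board before drawing a pathway. From a 100 µM stock, reaching 1 µM takes a 1:100 dilution, 3 µM takes about 1:33, and 10 µM takes 1:10. Our treated wells therefore contain 1%, 3% and 10% dimethyl sulfoxide, while the control contains 0.1%. The solvent rises in step with the drug, to between ten and a hundred times the control level.

Is that enough to matter? As a rough guide, fibroblasts tolerate 0.1% well, show modest effects around 1%, slow markedly at 3%, and largely die over days at 10%, which is about 1.4 M. That alone predicts our whole dose response. Fewer working cells close a scratch more slowly, pull less on collagen and secrete less enzyme. Because we load equal volumes of medium, the zymogram also reports cell loss as reduced secretion.

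Could pioglitazone itself be poisoning them? We'd need it to disable nearly every cell at 10 µM, whereas cells generally tolerate that concentration, particularly with serum binding much of the drug. It is a much weaker suspect than the solvent. A real PPAR-γ effect is plausible in this range, but we couldn't see it separately here.

So the likeliest common mechanism is dimethyl sulfoxide toxicity, with suppressed growth and motility at the lower doses and cell death at the highest. These results would not establish antifibrotic activity. We should make a 10 mM stock and bring every well, including controls, to 0.1% solvent, then measure viable cells and normalise the zymograms to their number. Running 1%, 3% and 10% solvent alone should reproduce most of the original pattern. If inhibition persists in healthy cells at matched solvent, we can test PPAR-γ dependence with GW9662 or knockdown.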